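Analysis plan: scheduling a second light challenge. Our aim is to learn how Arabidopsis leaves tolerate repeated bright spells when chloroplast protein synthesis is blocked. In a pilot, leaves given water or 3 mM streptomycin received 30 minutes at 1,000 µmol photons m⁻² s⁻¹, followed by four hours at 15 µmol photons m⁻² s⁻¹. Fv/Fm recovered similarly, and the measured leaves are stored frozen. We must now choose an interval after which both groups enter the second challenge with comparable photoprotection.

The interval will be chosen from pigment data together with fluorescence. Fv/Fm alone could approve a time at which treated leaves still carry extra zeaxanthin, confounding their response to the second challenge. Streptomycin can delay zeaxanthin removal even after stress too mild to separate the fluorescence curves. The epoxidase's synthesis outside the chloroplast is no safeguard, because the delay appears to arise indirectly.

Pilot leaves from before exposure, the end of exposure and each recovery time will be analyzed by HPLC. The outcome will be the de-epoxidation state: zeaxanthin plus half of antheraxanthin, divided by the sum of violaxanthin, antheraxanthin and zeaxanthin, multiplied by 100. Pilot variance will set the replication needed to distinguish about ten percentage points. That figure rests on sparse evidence and serves only for planning.

An interval will be accepted only if Fv/Fm agrees and the confidence interval for the pigment difference lies within a margin fixed beforehand. If none qualifies, we will test longer intervals or report that the groups began the second challenge with unequal zeaxanthin.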